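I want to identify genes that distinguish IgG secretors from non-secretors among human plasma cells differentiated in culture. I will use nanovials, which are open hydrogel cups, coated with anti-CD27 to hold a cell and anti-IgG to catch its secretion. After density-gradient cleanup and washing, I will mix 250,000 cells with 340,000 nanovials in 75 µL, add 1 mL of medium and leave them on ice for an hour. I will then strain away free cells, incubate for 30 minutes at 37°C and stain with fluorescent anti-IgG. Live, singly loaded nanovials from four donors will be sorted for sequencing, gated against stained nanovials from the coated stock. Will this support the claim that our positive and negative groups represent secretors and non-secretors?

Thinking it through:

A nanovial becomes fluorescent whenever IgG reaches its coating, whichever cell made it. The cups are open, and during loading all 340,000 share about a millilitre with 250,000 cells. Washing removes earlier IgG and ice slows secretion greatly, but leakage and release from damaged cells can continue. As an illustration, 100,000 cells releasing only ten molecules a second would supply 3.6 billion in an hour, or up to 10,000 per nanovial. Straining removes free cells but leaves captured IgG in place.

The warm incubation adds to this. A plasma cell can secrete thousands of molecules a second, or millions in 30 minutes. Its own cup should catch the largest share, but some escapes to neighbours. True secretors should therefore remain brightest, while all cups acquire some background. The coated stock has never met cells and reports only autofluorescence and nonspecific staining. A gate set there could call a non-secretor positive, diluting gene differences and leaving an unrepresentative negative group. Four donors would simply repeat that bias.

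Membrane IgG could also bind the stain without any secretion. However, it declines as plasma cells mature and is generally small beside millions of secreted molecules, so it should mainly affect dim events. Conversely, dead cells could pass as non-secretors and doublets could hide one beside a secretor, but sorting live, singly loaded cups deals with both.

As written, the claim is at real risk from shared IgG. Some transfer is very likely, although its size is uncertain. Run the experiment with the gates set instead on empty nanovials from each donor's own loaded sample, which have shared every step and should be plentiful because cups outnumber cells. Take negatives from within that distribution and positives from clearly above it, leaving a gap between them. The groups can then reasonably be described as cells that did or did not detectably secrete IgG during the assay.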